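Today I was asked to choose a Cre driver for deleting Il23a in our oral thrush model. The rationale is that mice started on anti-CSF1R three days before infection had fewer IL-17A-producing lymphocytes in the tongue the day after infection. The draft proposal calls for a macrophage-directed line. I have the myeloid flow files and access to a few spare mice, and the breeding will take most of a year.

Brief CSF1R blockade in infected tongue mainly removes Langerin⁺ dendritic cells, leaving Langerin⁻ macrophage-like numbers roughly intact. A macrophage driver could therefore cost us a year on the wrong cell.

Because that pattern has limited support, I will first count Langerin⁺ and Langerin⁻ CD11c⁺MHCII⁺ cells in trypsin-containing digests from infected antibody and isotype groups, separating out Ly6C⁺CCR2⁺ monocytes. CD64 cannot distinguish the lineages here. If only Langerin⁺ cells fall, I will favor a Langerin-directed driver, remembering that blockade might also have impaired the survivors.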